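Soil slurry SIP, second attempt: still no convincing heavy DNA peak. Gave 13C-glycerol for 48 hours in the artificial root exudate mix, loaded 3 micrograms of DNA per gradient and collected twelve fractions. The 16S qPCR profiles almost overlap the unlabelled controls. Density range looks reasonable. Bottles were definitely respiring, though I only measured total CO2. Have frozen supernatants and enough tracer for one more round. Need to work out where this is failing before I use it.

My best bet is that unlabelled carbon in the exudate mix is diluting the glycerol or suppressing its use. DNA needs roughly 20 atom% 13C or more to separate clearly, and total CO2 doesn't show what was respired. Before using more tracer, I'll check these in order:

1. I'll calculate glycerol's share of the added carbon and assay the frozen supernatants. Leftover glycerol would suggest suppressed or slow uptake, calling for fewer competing substrates or more time.
2. If it's gone, I'll send leftover DNA or soil for isotope ratio analysis. Weak enrichment would suggest dilution or little growth, calling for repeated pulses.
3. If the DNA is enriched, total 16S may be hiding a few labelled taxa. Sequencing the existing fractions against the controls could reveal them without another incubation.

For the last round, I'll use 99 atom% uniformly labelled glycerol as the only added carbon or, if exudates are essential, at least 80% of it. An unlabelled pilot will set the timing, starting with three pulses of about 0.2 mg carbon per gram of soil over a week. I'll sample early too, to limit cross-feeding, confirm 13CO2 production, and collect 20 to 24 fractions. If shifts stay small, I'll fall back on quantitative SIP with triplicates, keeping slurry at minus 80 for RNA-SIP.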